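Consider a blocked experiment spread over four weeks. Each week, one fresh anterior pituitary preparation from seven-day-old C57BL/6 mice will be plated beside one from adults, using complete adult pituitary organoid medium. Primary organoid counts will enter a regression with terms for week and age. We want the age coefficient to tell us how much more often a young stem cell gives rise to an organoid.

Write the expected count as C = N × f × e, where N is cells seeded, f is the SOX2-positive fraction, and e is yield per SOX2-positive cell. At equal N, the age ratio in medium m is:

R(m) = [f(pup) / f(adult)] × [e(pup, m) / e(adult, m)].

The first bracket is about three to four. The medium cancels from the second only if it scales both ages equally, and here it does not. Compared with reduced medium, complete medium lowers e(pup) without detectably moving e(adult). That penalty recurs every week, so blocking leaves it inside the age coefficient.

Separating it requires both ages in both media within every block. Split each preparation, giving half complete medium and half supplemented serum-free base plus 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Measure f, and match seeding and culture duration.

Fit an age-by-medium interaction, using first log(N) and then log(N × f) as the offset. Expect reduced-medium ratios of roughly forty and ten, respectively. Because R depends on m, report both media, with the reduced-medium contrast as primary.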